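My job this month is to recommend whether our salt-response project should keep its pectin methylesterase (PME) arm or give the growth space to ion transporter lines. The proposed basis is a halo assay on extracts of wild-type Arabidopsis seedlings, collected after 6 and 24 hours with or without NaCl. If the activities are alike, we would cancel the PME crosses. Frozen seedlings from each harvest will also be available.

That cancellation rule could discard a useful line of work. Similar activities are what I should expect, because salt treatment doesn't detectably alter extractable PME over this period. It does strengthen de-esterification signals in soluble pectin, and salt placed directly in the assay gel strongly increases the activity measured. The recommendation needs two more pieces of evidence.

The wall matters most, so I'll start by turning the frozen seedlings into alcohol-insoluble residue. Each 2–3 mg portion gets two 1 h boils, each in 250 µL water, and its two supernatants get pooled. I'll spot 5 µg sugar, with material de-esterified in Na₂CO₃ at pH 11 as a control. My main antibody will be 2F4, which needs calcium, so its buffer will be 20 mM Tris-HCl at pH 8.2 with 0.5 mM CaCl₂ and 150 mM NaCl. JIM5 will provide support. The 24 h harvest is a good place to look. LM19 barely moves and LM20 doesn't change, so neither should decide this.

Next I'll test the assay. The gel is 1% agarose and 0.1% highly esterified pectin in 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0, which already supplies 100 mM sodium. One version gets a further 100 mM NaCl and the other gets water. Both receive the same untreated extract, at 5 µg protein in equal buffer volumes, plus a boiled control. I'll leave them overnight at 37°C, stain and compare areas.

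What could I then claim? Salt might stimulate enzyme already in the wall. It might instead release previously de-esterified pectin and help the enzyme spread through agarose. These tests won't settle that, and the blots cover just one fraction.

I'll therefore strike out the rule that matching extracts cancel the crosses. If our treated seedlings give stronger wall signals, I'll recommend keeping the PME arm, with the mechanism stated as open.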